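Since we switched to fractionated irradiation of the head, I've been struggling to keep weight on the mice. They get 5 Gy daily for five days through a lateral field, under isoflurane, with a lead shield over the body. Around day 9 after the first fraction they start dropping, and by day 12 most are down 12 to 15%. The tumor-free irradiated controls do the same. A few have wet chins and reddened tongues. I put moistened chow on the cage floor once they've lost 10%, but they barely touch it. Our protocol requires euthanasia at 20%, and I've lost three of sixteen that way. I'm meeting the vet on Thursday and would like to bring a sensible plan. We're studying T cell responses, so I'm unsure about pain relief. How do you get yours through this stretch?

This looks like radiation-induced oral mucositis, and the mice probably find eating too painful. It usually eases during the third week, so start support before they lose weight. I'd take this plan to the vet:

1. Give buprenorphine from about day 7 until recovery, typically 0.05 to 0.1 mg/kg subcutaneously every 6 to 8 hours, or an extended-release formulation. It is less immunosuppressive than morphine, and untreated pain and starvation also alter T cells. Treat all groups alike, and avoid steroids and routine NSAIDs, which affect tumor immunity.
2. Introduce high-calorie gel and smooth mash before irradiation, since sore mice avoid unfamiliar food. Replace it daily and offer it 30 to 60 minutes after analgesia.
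3. Weigh daily from day 6. At 5% loss or any dehydration, give 0.5 to 1 mL of warm saline subcutaneously once or twice daily, and warm half the cage.
4. Ask your physicist to check the dose and shield more of the tongue and throat, since a lateral beam crosses the whole mouth.

Start analgesia and fluids for any affected mice today, with a call to the vet. If weight stays down after the tongue heals, check for damaged incisors and dry mouth. If mice still approach 20%, keep that endpoint and pilot a smaller field or lower dose per fraction.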